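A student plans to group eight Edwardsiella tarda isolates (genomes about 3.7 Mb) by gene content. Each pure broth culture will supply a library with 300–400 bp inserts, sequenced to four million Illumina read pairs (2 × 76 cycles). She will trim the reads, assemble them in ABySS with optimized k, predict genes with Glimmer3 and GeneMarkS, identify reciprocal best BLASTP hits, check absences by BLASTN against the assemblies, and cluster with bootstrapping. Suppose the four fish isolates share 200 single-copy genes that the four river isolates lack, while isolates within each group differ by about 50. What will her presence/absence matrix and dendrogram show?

The matrix will show a block of about 200 genes present in all four fish isolates and absent from all four river isolates, alongside a large shared core and a scattering of variable genes. The dendrogram will split into a fish cluster and a river cluster, with bootstrap support at or near 100%.

Four million pairs of 76-base reads give about 600 Mb per isolate, or roughly 160-fold coverage before trimming. That is ample to recover nearly all single-copy genes. The short reads will leave contig breaks at repeats such as rRNA operons and insertion sequences, but these will affect few of the genes in question. Checking absences by BLASTN will also recover most genes that were split or missed during prediction.

Isolates from different groups will differ by at least about 200 genes, compared with about 50 within a group. A handful of miscalls cannot overturn that fourfold contrast, although the branching order within each cluster may be less well supported.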